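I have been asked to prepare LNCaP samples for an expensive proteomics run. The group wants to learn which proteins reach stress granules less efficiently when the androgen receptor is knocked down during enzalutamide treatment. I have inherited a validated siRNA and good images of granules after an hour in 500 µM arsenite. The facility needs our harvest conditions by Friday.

The protein list will only address our question if I harvest while AR is affecting assembly. At 500 µM I would probably be comparing two fully granulated populations, since the knockdown effect is lost above roughly 100 µM. What I need is the sensitized state, in which enzalutamide lets an otherwise ineffective dose, around 20 µM, trigger granules.

So imaging comes first. I'll give control-siRNA cells 10 µM enzalutamide or vehicle for 24 hours, then an hour of 0, 10, 20, 50 or 100 µM arsenite. I'll keep the lowest dose at which the pair clearly works and each agent alone looks like background.

Next I need a harvest time. Knockdown only slows assembly, so I'll fix both siRNA groups at 30, 60 and 75 minutes. I expect them to converge by the last point, and I'll collect for proteomics wherever the earlier gap is widest. That window rests on one line and one siRNA, so I'll check a second siRNA before booking. Even then, a depleted protein may simply be arriving late.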